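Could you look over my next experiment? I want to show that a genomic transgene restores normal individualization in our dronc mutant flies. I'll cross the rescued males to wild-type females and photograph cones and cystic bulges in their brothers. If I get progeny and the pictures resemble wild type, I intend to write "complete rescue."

Add electron microscopy before using that phrase. Males can breed and show tidy cones and large bulges while roughly half their cysts are faulty, though how commonly is unknown.

Section rescued and matched control testes, choosing mature cysts identically. Count spermatid enclosure failures, then count retained cytoplasm separately, because a wrapped spermatid may remain uncleared. If either is clearly above control, report a remaining defect. If neither is, give the counts and say no large defect was detected. Until then, claim only fertility and normal-looking cones.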